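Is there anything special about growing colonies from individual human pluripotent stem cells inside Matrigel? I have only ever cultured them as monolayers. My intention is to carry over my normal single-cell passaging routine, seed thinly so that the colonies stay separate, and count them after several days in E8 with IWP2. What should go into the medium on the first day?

Use serum albumin (1%, or 100 mg per 10 mL) and Y-27632 (10 µM) together, on top of your IWP2. Monolayer habits suggest that the ROCK inhibitor will suffice, but thinly embedded cells still die with only that protection, and E8 is albumin-free. Including albumin for the first day brings survival to around the level of 10% CloneR, which you could use in place of both. It has not worked for everyone, so count colonies from your own cells with either ingredient, both, and CloneR before adopting it.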